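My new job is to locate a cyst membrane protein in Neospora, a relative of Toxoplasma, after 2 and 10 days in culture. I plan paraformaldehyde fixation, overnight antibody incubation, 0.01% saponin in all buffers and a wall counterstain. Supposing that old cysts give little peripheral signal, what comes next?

I am asking an association to outlast hours of extraction. Weak contacts can fail during preparation while everything else looks healthy. The bacterial complex formate hydrogenlyase, purified under hydrogen, keeps its hydrogenase activity but sheds a loose subunit, possibly because hydrogen weakens the contact. My wall stain could be equally reassuring while the protein washes away.

In Toxoplasma, cysts grow more detergent-sensitive with age, and continuous 0.01% saponin strips GRA5, mimicking relocation. For Neospora this is only a suspicion. At both ages I will compare my protocol with a single 10-minute pulse of 0.01% saponin followed by detergent-free buffers. If extraction is responsible, the rim should return. I will keep the continuously treated coverslips and add 0.2% Triton X-100 ones, because in Toxoplasma the pulse leaves walls at days 1 to 3 unstained by Dolichos lectin.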